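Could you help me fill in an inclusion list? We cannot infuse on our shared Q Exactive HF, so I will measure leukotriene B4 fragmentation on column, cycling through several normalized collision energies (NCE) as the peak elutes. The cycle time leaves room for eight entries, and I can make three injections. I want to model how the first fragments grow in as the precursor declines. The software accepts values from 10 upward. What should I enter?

Most people would start with 10, 12, 14 and 16. On this instrument, however, lipid mediator spectra often barely change below about NCE 18, so those entries could all record the same pattern.

Enter 10, 18, 20, 22, 24, 27, 32 and 40. Because that edge is approximate, compare relative intensities across repeated cycles after your first injection. If 10 and 18 differ beyond scatter, move some entries between them. If 10, 18 and 20 all agree, shift the closely spaced entries upward. Trust your model only above the flat stretch.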